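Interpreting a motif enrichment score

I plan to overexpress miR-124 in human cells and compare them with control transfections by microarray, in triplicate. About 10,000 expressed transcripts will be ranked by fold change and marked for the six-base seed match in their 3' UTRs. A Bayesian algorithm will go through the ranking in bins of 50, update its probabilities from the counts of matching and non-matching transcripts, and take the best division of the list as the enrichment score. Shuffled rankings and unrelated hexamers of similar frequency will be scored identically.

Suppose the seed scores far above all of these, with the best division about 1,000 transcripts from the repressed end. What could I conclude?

Bins of 50 discard the order within each bin, but your best division lies about 20 bins into a list of 200. Another reasonable bin size would shift that boundary by perhaps tens of transcripts and barely alter the counts on either side. The shuffled rankings and unrelated hexamers were binned identically, so binning cannot explain the seed's large lead over them.

You can conclude that transcripts carrying the miR-124 seed match are strongly and specifically concentrated in roughly the most repressed tenth of the list, as expected if miR-124 directly lowers many mRNAs through their 3' UTRs. The match-bearing transcripts among those 1,000 are your candidate direct targets.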